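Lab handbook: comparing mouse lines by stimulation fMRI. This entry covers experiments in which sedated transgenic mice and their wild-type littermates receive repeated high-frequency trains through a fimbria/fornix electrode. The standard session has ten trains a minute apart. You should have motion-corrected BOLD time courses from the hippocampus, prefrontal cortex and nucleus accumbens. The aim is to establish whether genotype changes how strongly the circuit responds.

Sort sessions by their first hippocampal response before averaging anything. In rats, about half show a prolonged response, probably from afterdischarges, and these also respond differently to much later trains. The evidence comes from small rat groups under medetomidine, so check the pattern and its frequency in mice, ideally with electrophysiology.

1. Scale each hippocampal trace to its initial baseline. Avoid filters that remove sustained elevations, because those elevations are the marker.

2. With genotype concealed, measure how long the first response takes to recover. Set the brief/prolonged cutoff between the two clusters, and leave the data unsplit if there is only one pattern. Label every scan afresh, since animals can switch. Simply deleting train one would leave the later differences in place.

3. Use the hippocampal label everywhere, because the accumbens may look brief in either state.

4. Tabulate states by genotype. Prolonged fractions p1 and p2 shift a pooled difference by (p1 − p2) × D, where D is the amplitude gap between states, estimated from wild types. A genotype effect on those fractions is itself a finding and can bias within-state comparisons. Small samples cannot exclude it, so always include the all-mouse comparison.

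5. Express responses as 100 × (signal / baseline − 1), using the 12 seconds before each train, because the baseline can move.

6. Average the stable late trains per mouse and examine the first separately. Trains two and three look reduced after a prolonged response. Start with five to ten, confirming that they form a plateau.

7. Fit amplitude ~ genotype × state with one value per mouse and region, so that like is compared with like. If only the prolonged class is large enough, analyze it and restrict your claims to it.

8. Compare time to peak, which can change independently of amplitude.

9. Confirm that splitting reduces the spread after train one and that ambiguous sessions do not decide the outcome.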